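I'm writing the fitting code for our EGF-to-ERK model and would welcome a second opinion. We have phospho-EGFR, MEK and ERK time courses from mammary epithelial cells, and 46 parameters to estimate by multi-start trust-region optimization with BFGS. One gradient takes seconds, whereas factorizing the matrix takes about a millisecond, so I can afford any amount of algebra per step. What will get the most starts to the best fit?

Time courses like yours leave many parameter combinations barely constrained, and BFGS only approximates their curvature. Exact subproblem solutions probably trust those estimates too much, and typically earn fewer successes per gradient evaluation, however cheap the algebra.

Compute the Newton direction by SVD least squares, orthonormalize it with the gradient, and minimize your quadratic model over just those two directions, inside the radius.

Not every group sees this advantage. Give both solvers matching starts, tally runs within two negative log-likelihood units of the overall best, and weigh those tallies against gradients spent.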